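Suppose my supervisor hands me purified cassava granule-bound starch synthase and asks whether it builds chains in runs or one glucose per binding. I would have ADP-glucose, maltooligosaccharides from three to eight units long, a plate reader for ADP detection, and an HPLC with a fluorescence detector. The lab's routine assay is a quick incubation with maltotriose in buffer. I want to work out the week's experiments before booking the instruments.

The routine assay would tell me only about the first few additions. An enzyme of this class can look distributive through six units, then pile up seven-unit chains and produce a long tail. That switch is not established for cassava, so I need to look on both sides of it.

I will start with initial rates on all six acceptors, using coupled ADP detection with 10 mM acceptor and 1 mM ADP-glucose. My starting conditions will be pH 8.5 and 37°C.

Next come time courses, initially with 1 mg/mL enzyme, 5 mM acceptor and 7.5 mM ADP-glucose, with an aliquot saved before the donor goes in. What matters most is letting maltotriose products get past seven units, so I will allow up to 24 hours. Alongside, I will sample the eight-unit acceptor from the first minutes, watching for a tail while eight-unit chains still outnumber nine-unit ones. Every aliquot gets two minutes at 95°C, 2-aminobenzamide labeling and HPLC. I will drop late points where chains shorter than the acceptor are increasing.

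Then I will simulate dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), with concentrations c and my measured relative rates k, trying various values above eight units. I will line up simulation and experiment by glucose incorporated. Setting all rates equal could make fast single additions look like runs: at low conversion x, products reacting r times faster than the acceptor give a repeat-addition fraction near rx/2 without any retention.

For the mechanism itself, I will collect several low-conversion samples with the eight-unit acceptor, subtract what was present before donor, and calculate the fraction of products that are ten units or longer. If that extrapolates to a clearly positive value at zero conversion, I will tell my supervisor that the data support processivity. If it heads to zero, I will report one glucose per binding at that length.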